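Dear colleague,

An E. coli cell holds only a small pool of coenzyme A. That is probably why genes that import benzoate and couple it to this cofactor can resist being cloned together even uninduced: faint expression could be enough to drain the pool.

Similarly, bacteria carrying a jumping gene and a hyperactive enzyme that moves it can dwindle away while that enzyme is repressed. Stray expression probably causes occasional destructive jumps, and the losses compound with each passage.

In both, suppression appears incomplete, and circumstances make the residue count.

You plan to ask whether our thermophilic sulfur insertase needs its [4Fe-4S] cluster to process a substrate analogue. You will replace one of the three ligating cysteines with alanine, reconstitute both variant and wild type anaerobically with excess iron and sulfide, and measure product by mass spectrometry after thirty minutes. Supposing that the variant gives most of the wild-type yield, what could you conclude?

Your substitution, like repression, is assumed to give zero, yet may only weaken its target. The two cysteines left behind correspond to the leak, and reconstitution probably makes them count by refilling the site. You could announce cluster-independent chemistry from a protein that contains a cluster.

That result would leave your question open. With the usual substrate, reconstituted singles retain roughly two-thirds activity and nearly full absorbance. Please take spectra before reconstitution, when they show only about half the normal cluster signal, and again afterwards. Then test the analogue with the doubles and the triple, checking that they fold. A yield that falls towards nothing in the triple would support a need for the cluster.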